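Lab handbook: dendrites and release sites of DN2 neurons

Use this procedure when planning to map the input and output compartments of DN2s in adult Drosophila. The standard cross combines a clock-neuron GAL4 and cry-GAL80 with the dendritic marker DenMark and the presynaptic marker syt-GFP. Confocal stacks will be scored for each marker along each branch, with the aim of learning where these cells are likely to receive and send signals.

1. List every cell type labeled by the GAL4 alone, and regard each as a possible owner of marker signal. With one clock driver at least, cry-GAL80 leaves the CRY-positive s-LNvs and DN1as labeled. Their terminals could then be scored as DN2 outputs.

2. Prepare about ten brains with GAL80 and ten without, using the same bright, non-stochastic reporter and acquisition settings. Stochastic labeling can leave a cell dark by chance, and polarity markers may show cell bodies poorly.

3. Counterstain with anti-PER and anti-PDF, and count reporter-positive cell bodies group by group. This is the step that decides what the map means. Do not stop at the first dark group, because the fifth lateral neuron can be unlabeled in the very flies in which other CRY-positive cells persist.

4. If DN2s remain and all other groups are gone, score the polarity markers as planned. If any unwanted group is visible, even dimly, record the pattern as mixed and continue below, since faint cells still contribute fibers.

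5. Account for the unwanted cells using their known single-cell anatomy, and provisionally give the remaining branches to DN2s. This recovers the two main branches but does not secure their endpoints. The anterior branch seems to reach into the anterior optic tubercle in mixed preparations, whereas it falls short with narrower drivers and in an electron microscopic reconstruction. The reason for the difference is unsettled.

6. Check the arbor with Clk9M-GAL4 plus Pdf-GAL80, or with the R43D03-AD; VT003234 split-GAL4, counterstaining as before. Expect usually only one of the two DN2s. Use cytosolic 20xUAS-6xGFP to trace the split line, because it is weak.

7. Repeat the polarity staining in a narrower line, first verifying that the markers are detectable there. Enter a dendritic field or output site in the final map only when that independent line confirms it.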